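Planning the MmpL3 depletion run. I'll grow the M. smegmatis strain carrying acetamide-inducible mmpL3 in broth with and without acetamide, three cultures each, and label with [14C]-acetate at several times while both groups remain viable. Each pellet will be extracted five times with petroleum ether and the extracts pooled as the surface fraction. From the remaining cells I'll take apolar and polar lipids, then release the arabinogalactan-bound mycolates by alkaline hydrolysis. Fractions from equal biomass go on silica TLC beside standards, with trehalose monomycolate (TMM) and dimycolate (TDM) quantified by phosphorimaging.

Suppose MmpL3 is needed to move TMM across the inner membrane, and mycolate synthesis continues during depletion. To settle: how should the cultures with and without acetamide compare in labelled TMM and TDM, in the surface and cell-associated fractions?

Without acetamide, labelled TMM should build up in the cell-associated fraction, while labelled TDM should fall in both the surface and cell-associated fractions. Any labelled TMM recovered at the surface should also fall. With acetamide, TMM should remain a modest pool that turns over, with label passing steadily into TDM.

TMM is made on the cytoplasmic side of the inner membrane, whereas the antigen 85 mycolyltransferases that convert it to TDM work outside. If synthesis continues and export slows, new TMM is trapped where those enzymes cannot reach it. The same enzymes use TMM to mycolate arabinogalactan, so the alkaline hydrolysate should contain less labelled mycolate too. These differences should grow as existing MmpL3 is diluted by growth, and early samples may look much alike. TDM made before labelling will persist but will not appear on the phosphorimage.

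Could five petroleum ether washes leave some surface TDM in the pellet? They could, but repeated extraction gives diminishing returns, both groups get the same treatment, and anything left is recovered in the subsequent lipid extractions. Carryover would only move TDM between two fractions in which I expect it to fall. It could not lower total labelled TDM or raise total labelled TMM, and the prediction does not depend on residual TDM being a separate pool. Five washes are enough for this comparison.

For each time point, I'll report TMM and TDM per unit biomass in each fraction, adding the apolar and polar extracts to get the cell-associated value. The clearest summary will be the overall TMM-to-TDM ratio, which should rise well above that of the induced cultures as labelling of wall-bound mycolates declines.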